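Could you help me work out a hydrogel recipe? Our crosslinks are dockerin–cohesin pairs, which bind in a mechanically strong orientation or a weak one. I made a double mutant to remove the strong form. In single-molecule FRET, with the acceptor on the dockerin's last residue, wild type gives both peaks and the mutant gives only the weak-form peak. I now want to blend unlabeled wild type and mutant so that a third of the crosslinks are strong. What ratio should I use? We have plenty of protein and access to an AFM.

Each peak counts complexes whose orientation was set by the protein and its dyes together. A dye on the last residue has different neighbors in each orientation and may destabilize only the strong one. Wild type can absorb that penalty and keep both peaks, while a mildly weakened mutant loses one. Your unlabeled mutant could therefore form anything from almost no strong crosslinks to nearly as many as wild type. Settle that before blending.

1. Model the dye in both orientations. For any new labeling, pick sites clear of both interfaces and the substitutions.
2. Prepare the mutant with and without dye, which is the essential comparison. Prepare wild type both ways too, but don't borrow its correction for the mutant, since the effects may not be additive.
3. Pull all four on the AFM using site-specific tethers. Accept only curves in which a known marker domain unfolds on each partner.
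4. Assign orientation from the entire curve, because a strong complex can rupture at low force once a stabilizing domain has unfolded. Confirm that the proportions are steady across pulling speeds and that a mutation against the weak form moves them the opposite way.
5. Compare wild type between AFM and FRET. An undersized strong-form FRET peak warns that mutations against it will look too effective.
6. Turn each strong fraction f into odds, f/(1−f). The labeled-to-unlabeled ratio measures the dye's influence, and the unlabeled mutant-to-wild-type ratio measures the mutation's. Relocating the dye gives another check.
7. Vary the contact time. Short contacts may report which orientation forms faster, so an aged gel could differ, and dyes may not explain every disagreement.
8. Use the unlabeled fractions in your recipe. Assuming both dockerins are fully incorporated, the wild-type share is x = (1/3 − f_mut)/(f_wt − f_mut).

If even the mutant is more than one-third strong, no blend will reach your target, and you will need a better mutant.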